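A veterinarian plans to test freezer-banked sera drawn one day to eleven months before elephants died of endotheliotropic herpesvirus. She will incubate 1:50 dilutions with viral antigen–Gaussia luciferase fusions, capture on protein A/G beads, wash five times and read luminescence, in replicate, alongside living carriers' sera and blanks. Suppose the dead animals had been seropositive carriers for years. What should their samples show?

Let's imagine that the dead elephants read negative despite years of carriage, while our living carriers glow and our blanks stay dark. Those controls show that the fusions work and that protein A/G captures elephant IgG, so we need a fault confined to the dead animals' samples.

We could blame the freezer, since the controls may not share its history. But IgG keeps well for years frozen and tolerates several thaws. A strong positive in this kind of assay usually sits roughly ten to a hundred times above background, or more, so we would have to destroy nearly all the antibody. Ordinary banking won't do that.

Going back one step further brings us to the bleed itself. A day before death, an elephant may be heavily viraemic, with viral antigen occupying antibodies that would otherwise bind our fusion. Leaking vessels and fluid therapy could lower the concentration further, and our healthy carriers would reveal none of this. How much could we lose? Dilution might cost roughly twofold at worst, while antigen would have to mop up almost all of an established response. That could dent a terminal reading, but is unlikely to erase it, and it cannot affect serum drawn months before the illness. Where we have early and late bleeds from one animal, we can look for that dip directly.

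So we should expect the dead animals' sera to be clearly positive, far above the blanks and broadly in the living carriers' range, perhaps somewhat lower in the final days. That applies to conserved antigens and to type-specific antigens of the viruses they had long carried. Blank-level readings against those antigens, especially in the earlier bleeds, would argue against their having been seropositive carriers.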